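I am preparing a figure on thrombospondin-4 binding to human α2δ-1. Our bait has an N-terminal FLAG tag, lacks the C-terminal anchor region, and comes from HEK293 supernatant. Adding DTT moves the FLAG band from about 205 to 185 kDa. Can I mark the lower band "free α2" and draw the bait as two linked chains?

Hold off, because your bait is probably mostly one chain. Such constructs can run 20 kDa lower after reduction without losing δ, and N-terminal FLAG follows the large band regardless.

Reprobe both lanes with a δ-specific antibody. Signal at 185 kDa in the reduced lane indicates uncleaved protein. Then compare desalted, reduced and unreduced aliquots by MALDI-TOF. Release of δ would remove about 11 kDa plus glycans, while a single chain keeps essentially the same mass. Draw two chains only if the main species loses both its δ signal and that mass.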